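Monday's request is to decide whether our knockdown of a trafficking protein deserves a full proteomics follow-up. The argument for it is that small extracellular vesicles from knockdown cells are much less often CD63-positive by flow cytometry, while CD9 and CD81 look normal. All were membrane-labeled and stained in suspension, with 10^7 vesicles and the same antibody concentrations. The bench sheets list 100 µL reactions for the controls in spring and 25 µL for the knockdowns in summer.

Before I believe in a sorting defect, I have to separate genotype from staining volume. Going from 100 to 25 µL can by itself leave about a quarter of the CD63 positivity, with CD9 and CD81 unmoved. That is exactly the pattern we are excited about.

My first instinct was to repeat the knockdown with twice the antibody. But that may fail to restore labeling, and I would mistake the failure for confirmation. I cannot multiply by four either, since the size of the effect is poorly known outside a narrow set of reagents and vesicles.

So I will stain both genotypes side by side at both volumes, starting with 10 µg/mL anti-CD63. For each marker I will also span 2.5–20 µg/mL and 2.5 × 10^6 to 10^7 vesicles, with an isotype at every dose. I want a shared condition where neither genotype gains positive percentage from more liquid, more antibody or fewer vesicles. Brightness alone will not tell me that.

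If the gap survives there across independent preparations, I will recommend proteomics. If it closes, these data give us no reason to pay for it.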